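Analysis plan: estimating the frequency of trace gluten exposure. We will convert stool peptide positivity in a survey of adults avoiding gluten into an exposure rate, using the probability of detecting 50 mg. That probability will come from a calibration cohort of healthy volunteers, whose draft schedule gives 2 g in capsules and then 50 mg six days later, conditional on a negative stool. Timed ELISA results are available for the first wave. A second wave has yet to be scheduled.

The main threat is an inflated detection probability, which would make the survey's exposure rate too low. Peptides from 2 g can recur after several negative days, beyond a week from dosing, at concentrations matching 50 mg. We will therefore not accept a negative stool as proof of clearance.

1. Second-wave volunteers will take 50 mg first, at least four days before 2 g. They will begin after two gluten-free weeks and negative stools. This interval is precautionary and has not been validated.

2. Every bowel movement will be homogenised and measured in two or more aliquots. Urine will be screened for unplanned intake, accepting that small exposures may escape it.

3. Each positive will be timed against all previous doses, using windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. As the latter has no established end, we will treat it as covering day nine too.

4. Attribution will require a single matching window. Volunteers whose only positives after 50 mg match both will be coded "indeterminate, possible carryover", meaning compatible with the new dose without excluding delayed excretion.

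5. Detection will be tabulated with indeterminate cases as successes and again as failures. All first-wave windows overlap, so we will state that this wave alone cannot isolate 50 mg.

6. An added group will take only 2 g and follow the first wave's sampling and negative-stool condition. From its positivity c and first-wave positivity q, we will estimate p = (q − c)/(1 − c), assuming independence.

Survey positivity will be divided by the second-wave detection probability, with the corrected first-wave value as a sensitivity analysis and uncertainty carried through both. This conversion assumes exposures near 50 mg and comparable stool sampling. The windows are weakly evidenced, and capsule results in healthy adults may not transfer to meals or coeliac disease.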